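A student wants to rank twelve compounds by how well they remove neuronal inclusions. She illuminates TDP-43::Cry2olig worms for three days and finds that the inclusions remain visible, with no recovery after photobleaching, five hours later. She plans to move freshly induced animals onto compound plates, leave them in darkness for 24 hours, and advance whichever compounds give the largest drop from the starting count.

**1. Why might every compound look effective?**

These inclusions can dissolve unaided at around twelve hours. Brief photobleaching recordings cannot detect loss that slow.

**2. What should she measure first?**

She needs their lifetime in her strain, since laboratories' findings vary. She should count separate vehicle-treated cohorts after 0, 1, 6, 12, 16 and 24 dark hours, subtract age-matched unilluminated counts, and divide by the starting difference.

**3. When should she rank the compounds?**

She should compare them with simultaneous vehicle controls while that fraction remains near one.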